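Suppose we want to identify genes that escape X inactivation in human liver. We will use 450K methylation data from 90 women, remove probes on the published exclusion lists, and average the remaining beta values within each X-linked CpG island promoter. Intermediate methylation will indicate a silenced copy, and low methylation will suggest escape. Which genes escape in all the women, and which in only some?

Count the X entries in your polymorphic-probe list, and check its SNP reference, before calling escape. The reason follows from how the signal arises.

A beta value is approximately M/(M + U), where M and U are the methylated and unmethylated intensities. One methylated and one unmethylated X give an intermediate value. If a variant destroys the CpG on the methylated copy, M falls, and so does beta. Carriers can therefore resemble women in whom the gene escapes, especially at promoters with few probes.

Filtering prevents this only where the list has entries. Published lists differ widely on the X, probably mainly because their SNP databases differ in age, and Chen 2013 flags no polymorphic X probes at all. The total number removed cannot reveal that gap.

So join the list to the manifest by probe ID and tally by chromosome. Expect roughly 150–180 X entries at minor allele frequencies above 1%. Keep a recently referenced list near that range. If the reference is old, or the tally is a few dozen or fewer, add Zhou 2017 and recount before averaging promoters.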